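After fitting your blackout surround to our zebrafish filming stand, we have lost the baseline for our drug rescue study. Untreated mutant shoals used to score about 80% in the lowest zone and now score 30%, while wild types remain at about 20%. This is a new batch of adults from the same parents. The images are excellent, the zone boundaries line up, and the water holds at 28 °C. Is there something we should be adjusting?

Start by taking the surround off. Most likely it has made the test less threatening by sheltering the tank and hiding the room, so the mutants no longer dive. Dimming may contribute too. Wild types can behave alike exposed and enclosed, so their steady 20% doesn't show that the assay still works.

Run untreated shoals of both genotypes with the surround on and off, ideally four or more per condition, using fresh shoals or balanced order. Keep the tank and water depth the same, measure lux at the water surface, and compare the genotype gap between settings.

- If diving returns with the surround off, finish the study without it, with the tank uncovered and in full view of the room. A light panel about 40 cm behind it will help keep the contrast.
- If you need the surround, try a diffuse white overhead light matching the old brightness, and restore the old background colour. Check this with untreated mutants, since even a bright enclosure may act as shelter. A standard challenge, such as a timed overhead shadow, is a fallback, but would need validating as a new assay.
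- If mutants stay near 30% either way, suspect the batch. Genotype them, then compare age, sex ratio, housing and previous exposure to the test tank, since habituation reduces diving. Any remaining fish from the old batch would make a useful comparison.

Pause dosing until the gap is back in two independent runs, counting each shoal as one replicate and including your vehicle treatment. Use separate fish for these checks so that your study animals stay naive.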